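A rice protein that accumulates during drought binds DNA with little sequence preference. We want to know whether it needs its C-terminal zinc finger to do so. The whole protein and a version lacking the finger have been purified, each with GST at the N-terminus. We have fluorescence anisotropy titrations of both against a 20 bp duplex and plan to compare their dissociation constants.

Each measured dissociation constant is the untagged value multiplied by a tag factor. Call that factor f for the whole protein and t for the deletion. With R = KD(deletion)/KD(whole), it follows that

R(tagged) = R(untagged) × t/f.

The direct comparison assumes t = f. But suppose GST covers a second DNA-binding surface. The whole protein still holds on through its finger, so f stays near one. The deletion has lost its remaining grip, so t is large and the finger looks essential. Checking GST on the whole protein measures only f.

To obtain t/f, cleave both fusions, remove GST, protease and uncleaved material, and titrate again. Divide R(tagged) by R(untagged). A departure from one beyond replicate error means the tag changes the deletion's effect. If cleavage fails, compare both proteins tagged at each end in turn.

R also depends on how many contacts fit on the DNA, so use 20, 40 and 60 bp duplexes at about 1 nM, matching buffer and GC content. Favour the untagged values, and call the finger required only if its removal abolishes binding in every arrangement.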